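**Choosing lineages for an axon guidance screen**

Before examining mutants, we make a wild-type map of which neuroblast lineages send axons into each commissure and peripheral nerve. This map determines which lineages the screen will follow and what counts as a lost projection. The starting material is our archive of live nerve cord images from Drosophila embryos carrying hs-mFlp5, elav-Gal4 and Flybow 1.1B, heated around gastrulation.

Do not build the map from the archive alone. Recombination seems to take place in delaminated neuroblasts, frequently after they have divided once. An early shock therefore underrepresents about a fifth of the lineages, and normal clones can lack axons that would later be scored as mutant losses.

1. **Prepare two cohorts from one-hour lays at 25°C.** A narrow age range lets you target delamination.
2. **Shock one at stages 5–8 and the other at stage 11.** These fall about 2.5–3.5 and 6–7 hours after laying. This step matters most, because useful numbers of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4 depend on the later shock.
3. **Begin with 28 minutes in a 37°C bath, using sealed agar plates.** Adjust until neighboring clones can be traced separately.
4. **Cool, then rewarm.** Give early embryos 16–18 hours at 14.5°C and 5.5 hours at 25°C. Give late embryos 20 hours and 2 hours. Cooling limits additional recombination, and warmth brightens the signal.
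5. **Image live at stages 16–17.** Unswitched GFP outlines the cortex and neuropil, letting you name clones from their location and remaining tracts.
6. **Map early lineages from early shocks.** Later shocks omit more of their progeny.
7. **Check every lineage against dye-labeled descriptions.** Expect aCC, pCC and the TB neuron to be absent from clones, and RP2 nearly always so. Their absence from a mutant clone is no evidence of a defect. Use DiI on single neuroectodermal cells if the screen needs whole lineages.
8. **Log lineages by cohort before selecting targets.** For a rare one, retime the shock toward its delamination, since more embryos on the same schedule repeat the bias.

The evidence for these windows is limited, and NB5-5 may never turn up. Mark unrecovered lineages as unsampled, and give mutants and controls matching shocks.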